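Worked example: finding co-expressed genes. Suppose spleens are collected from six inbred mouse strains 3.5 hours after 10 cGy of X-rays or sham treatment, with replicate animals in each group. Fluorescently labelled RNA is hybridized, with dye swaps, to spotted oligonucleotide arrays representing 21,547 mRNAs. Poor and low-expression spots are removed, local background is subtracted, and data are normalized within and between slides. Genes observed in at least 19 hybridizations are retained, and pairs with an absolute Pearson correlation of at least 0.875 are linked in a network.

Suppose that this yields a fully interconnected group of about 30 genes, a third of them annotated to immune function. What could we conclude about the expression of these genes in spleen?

Let's ask what else could make thirty spots move together. Nonspecific signal is one candidate, because slides differ in background and hybridization quality. For a shared artefact alone to give a correlation of 0.875, its variance must be about seven times each spot's independent variance, and that must hold across some 435 pairs. This is most plausible for spots barely above background, which we have removed. We have also subtracted local background and normalized, while dye swaps let us separate dye preference from sample differences. Some residue will remain, but it is unlikely to dominate a whole group of adequately expressed genes. Cross-hybridization could link a few close relatives, but hardly thirty varied sequences.

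Next, we ask what differs between the spleens. Strains differ in their proportions of lymphocytes, myeloid cells and red-cell precursors, so transcripts from one cell type can rise and fall together. That could well contribute, but it would still be real covariation in spleen RNA. It limits what we can say about mechanism.

So we can reasonably conclude that these genes are expressed in spleen and that their levels covary tightly across these samples. Because we used absolute correlations, some may move in opposite directions, and we should look at the signs. The immune annotations suggest a shared immune process or cell population, making the other members candidates for involvement, although we should compare that third with the retained genes as a whole. The group alone does not establish a common regulator or a radiation response; the latter needs the irradiated and sham comparison.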